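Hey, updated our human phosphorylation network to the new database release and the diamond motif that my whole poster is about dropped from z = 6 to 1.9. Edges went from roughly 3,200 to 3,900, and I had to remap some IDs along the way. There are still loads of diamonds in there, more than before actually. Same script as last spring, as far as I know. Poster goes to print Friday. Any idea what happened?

My best bet is that the random baseline rose faster than your diamond count. The z-score is the observed count minus the random mean, divided by the random standard deviation. If the 700 extra edges cluster on a few big kinases, degree-preserving random networks make many more diamonds too. That could be a real change, but rule out the remapping first.

Today, run the old network through the current script, and compare the observed count, random mean and standard deviation for both releases, using four seeds per release and at least 1,000 random networks each. Check whether the script tests counts or concentration, the diamonds' share of all connected four-node subgraphs, which can fall while their count rises.

- If the old network consistently gives about 6 and a few hubs gained most of the edges, suspect the new data. Check whether one large screen or newly included predictions supplied them, and apply the same evidence filter to both releases.
- If the old network drops once you pass it through the new ID mapping, suspect the mapping. Look for one protein split across isoforms or accessions, different proteins merged, and unmapped IDs collapsed into a single "NA" hub. Use one canonical ID per protein, and treat duplicates and self-loops as you did before.
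- If the untouched old network no longer gives about 6, or seeds disagree, the analysis changed or is unstable. Edge swapping can linger among similar networks, so one run can mislead. Check package versions, the null model and the swap count, then repeat with more swaps, at least 100 per edge.

Listing the 20 highest-degree nodes in each version side by side takes minutes and may expose either of the first two causes.

If it's a bug, fix it and print the corrected number. If the drop holds up, show both releases with counts, fold enrichment and z-scores, and soften the title to say that enrichment depends on the dataset. The diamonds can still be biologically interesting, but 1.9 doesn't support a strong enrichment claim. If it's unresolved by Thursday, label both results with their release and range across seeds, and call the enrichment preliminary.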